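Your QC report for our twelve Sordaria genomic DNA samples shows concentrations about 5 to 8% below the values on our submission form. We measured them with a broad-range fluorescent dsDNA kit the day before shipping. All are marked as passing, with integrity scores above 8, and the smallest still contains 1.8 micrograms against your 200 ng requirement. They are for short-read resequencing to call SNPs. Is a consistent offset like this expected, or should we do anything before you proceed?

Yes, an offset of 5 to 8% is expected, and you don't need to do anything before we proceed. Fluorescent DNA measurements commonly differ by 10% or so between laboratories because of differences in kits, standards, pipettes and temperature. Each set of samples is read against one calibration, so all twelve tend to shift in the same direction.

The integrity scores show that the DNA arrived in good condition, and even your smallest sample contains nine times the required amount, leaving plenty for a repeat library if one were needed. Library input will be based on our measurements, so the difference will not affect coverage or SNP calling. There is no need to send more DNA or amend the form.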